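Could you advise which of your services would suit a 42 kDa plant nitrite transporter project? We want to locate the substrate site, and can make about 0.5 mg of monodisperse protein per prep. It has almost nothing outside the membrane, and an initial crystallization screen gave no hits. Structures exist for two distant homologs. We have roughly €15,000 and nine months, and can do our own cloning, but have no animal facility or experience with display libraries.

I'd choose cryo-EM screening and data collection on a BRIL fusion that you clone yourselves, bound to an off-the-shelf anti-BRIL Fab. This supplies the alignment marker your protein lacks without a binder campaign. First check its oligomeric state by SEC-MALS, because a stable trimer or pentamer, as in the formate/nitrite channel family, could go straight onto grids.

Spend three months on 8–12 fusions, using AlphaFold and the homologs to design continuous helical junctions away from the transport pathway. If either homolog has a nanobody bound mainly to one short loop, and yours is similar in length and not needed for function, also try grafting in that loop and its supporting residues. The nanobody, adapted to bind the anti-nanobody Fab NabFab, may sit more rigidly than BRIL, though this is uncertain for your fold. Screen by fluorescence size exclusion and confirm activity. One prep should cover a grid session at 3–5 mg/mL in detergent. Screen the best two by month five, and commit to a full collection only when 2D classes show transmembrane helices.

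Get quotes first, but aim for about €4,000 on reagents, €4,000 on screening and €7,000 on collection and processing. Instruct-ERIC access may stretch this if you're eligible.

Nitrite is hard to distinguish from water or chloride even at 3 Å, so freeze with 5–10 mM nitrite, collect a substrate-free comparison if funds allow, and test the site by mutagenesis.

If the fusions stay flexible, outsourced synthetic nanobody selection is the fallback, though it could consume most of your budget. Lipidic cubic phase crystallization is a cheaper parallel attempt if your first screen used only vapor diffusion.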